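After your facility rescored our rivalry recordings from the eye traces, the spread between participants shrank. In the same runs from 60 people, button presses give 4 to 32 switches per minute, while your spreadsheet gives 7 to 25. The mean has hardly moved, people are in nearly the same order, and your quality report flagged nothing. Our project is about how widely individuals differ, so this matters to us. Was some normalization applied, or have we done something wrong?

Nothing here suggests you did anything wrong, and this pattern can arise without normalization, though the processing settings would need checking to exclude it.

Most likely, eye scoring misses a fraction of everyone's switches, costing fast switchers most, and adds a steady trickle of spurious ones, inflating slow rates. Both ends move inward while the order survives. Buttons can also widen the spread, because people differ in what they report as a switch.

Plot eye rate against button rate: the slope roughly estimates the fraction detected, and the intercept false detections per minute. Noisy presses also flatten the slope, so check it using replay with known switches.

Ask us for the settings and switch timestamps, then compare disagreements against the raw traces for your five fastest and five slowest participants. Misses call for less smoothing only if they cluster among brief percepts. Spurious reversals call for better blink and saccade removal, and clear unreported ones suggest cautious reporting.

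Your ranking looks robust, but the eye scores probably understate the spread. Report both standard deviations, since each range depends on just two people.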